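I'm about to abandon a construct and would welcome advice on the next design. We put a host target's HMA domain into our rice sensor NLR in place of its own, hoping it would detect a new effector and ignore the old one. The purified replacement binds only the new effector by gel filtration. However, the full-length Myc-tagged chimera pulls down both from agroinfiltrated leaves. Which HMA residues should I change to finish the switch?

Change none yet. The old effector may be coming down through the rest of the receptor, which HMA mutations would leave untouched. Delete the domain by joining its flanks, then repeat the co-IP with wild-type, chimeric and deleted receptors against both effectors. Separately, score cell death with the helper NLR, including no-effector and no-helper controls. An old-effector band that survives deletion shows association elsewhere. Few receptors have been examined this way, so yours needs that check. Let activation decide: if only the new effector triggers the chimera, your switch already works.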